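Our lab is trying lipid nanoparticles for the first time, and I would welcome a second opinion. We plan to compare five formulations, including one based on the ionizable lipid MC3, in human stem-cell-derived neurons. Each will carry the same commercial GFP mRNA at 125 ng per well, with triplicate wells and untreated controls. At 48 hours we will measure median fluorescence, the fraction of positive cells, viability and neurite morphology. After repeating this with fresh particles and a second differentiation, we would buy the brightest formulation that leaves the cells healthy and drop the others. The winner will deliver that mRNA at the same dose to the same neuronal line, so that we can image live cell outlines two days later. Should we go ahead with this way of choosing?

The choice rests on the assumption that the formulation that is brightest in the screen will also give usable outlines in later experiments. The most plausible way for that to fail is that brightness reflects the culture conditions as much as the particle. MC3 particles are known to depend substantially on apolipoprotein E for uptake, and in serum-free neuronal cultures its supply may vary with the number of contaminating astrocytes. A formulation could therefore win in one differentiation and lose in the next.

That would matter greatly if the ranking had to carry over to an animal or another cell type. Here, however, the winner will be used in the same line, with the same mRNA, dose and timing. Any steady bias from the medium is part of the performance being selected, and the repeat with fresh particles and a second differentiation gives a large batch effect a fair chance to appear. Two rounds may not separate close competitors, but choosing the wrong one of two nearly equal formulations costs little.

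Brightness could also mislead if it came from a few heavily loaded cells or from autofluorescent dying ones. The median and positive fraction would expose the first case, while viability, morphology and untreated controls address the second. Particles trapped in endosomes cannot create a false winner either, because GFP appears only after the mRNA reaches the cytosol and is translated. Differences in how quickly expression rises and fades are irrelevant when both the screen and the application are read at 48 hours.

The remaining possibility is that bright cell bodies conceal dim processes. Ordinary GFP is small and soluble, and it generally spreads well into neurites within two days. Since all five formulations produce the same protein, there is no good reason for the brightest to fill healthy neurites less well than the others.

None of these objections holds up against a screen that so closely reproduces its intended use. The plan is very likely to give a sound choice and should go ahead as written.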